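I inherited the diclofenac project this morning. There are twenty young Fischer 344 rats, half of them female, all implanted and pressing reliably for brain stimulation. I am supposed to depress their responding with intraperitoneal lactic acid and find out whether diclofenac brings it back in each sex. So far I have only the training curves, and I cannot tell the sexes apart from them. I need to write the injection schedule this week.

Most people would first pick one acid concentration and use it throughout. But if I pick 1.8%, the males may barely slow down, and diclofenac could look misleadingly good in them. If I pick 5.4%, the females could practically stop pressing and still be below baseline a fortnight later. Little evidence lies behind that risk, but it is enough for me to rule out that exposure.

What I need is a similar behavioral effect in each sex. I will take a few rats of each through rising concentrations at 1 ml/kg, subtract maximal rate after injection from maximal rate before, and settle on matching, partial drops. I expect to land near 1.8% for females and three times that for males. Reports from different labs are inconsistent, so my own pilot has to decide.

I also cannot let the calendar define recovery. Each rat must be back at its original baseline before another injection, since same-day differences would conceal a lingering deficit. Then I can counterbalance diclofenac and vehicle, analyze each sex separately, and report the acid strength with each result.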